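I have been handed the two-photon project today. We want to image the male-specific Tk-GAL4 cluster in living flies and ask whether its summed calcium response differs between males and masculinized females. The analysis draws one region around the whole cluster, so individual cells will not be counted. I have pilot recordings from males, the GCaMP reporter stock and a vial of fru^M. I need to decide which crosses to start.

My summed signal will depend on how many neurons exist. A direct cross gives fru^M/+ females, whose incomplete cluster could look like weaker activity. The same single copy over fru^4-40 gives the full set, so I will put that deficiency into the GCaMP stock first and record from fru^M/fru^4-40 flies of both sexes. I will add +/+ and +/fru^4-40 males to check for allele effects. Any recombinase must sit outside fru, since fru^FLP is hypomorphic. After recording, I will stain for FruM and count cells before interpreting amplitudes.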